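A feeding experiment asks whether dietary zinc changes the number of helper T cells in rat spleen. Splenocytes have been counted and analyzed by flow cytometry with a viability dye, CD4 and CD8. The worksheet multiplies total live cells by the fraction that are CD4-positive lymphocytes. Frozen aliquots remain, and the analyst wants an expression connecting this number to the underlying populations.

These spleens come from rats, and the panel has no T-cell lineage marker. Unlike their mouse counterparts, most rat marginal zone (MZ) B cells display CD4.

The cytometer records bound antibody regardless of lineage. Let T be the CD4 T-cell count, M the MZ B-cell count, and f the fraction of MZ cells above the CD4 threshold. Follicular B cells contribute essentially nothing, so with myeloid cells excluded:

CD4-positive count = T + fM.

At an ordinary threshold, f exceeds one half. Tightening the gate cannot eliminate it, because nearly half of MZ cells match T-cell brightness. The broad rat marginal zone also makes M substantial. A dietary change in M can therefore masquerade as a change in T.

To obtain T, restain the aliquots and require CD3 together with CD4. Measure M and f among CD45RA-positive, HIS57-bright cells, since f is not established for every strain, age or diet.

The same reasoning predicts that discarding CD4-positive events leaves only (1 − f)M MZ cells while preserving follicular cells.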